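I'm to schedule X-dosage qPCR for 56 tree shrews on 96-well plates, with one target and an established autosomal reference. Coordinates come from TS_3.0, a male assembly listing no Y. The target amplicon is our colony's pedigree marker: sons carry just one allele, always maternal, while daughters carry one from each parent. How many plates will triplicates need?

The plate count assumes that the target is what its label says. When an assembly omits a chromosome that its donor carried, pieces of that chromosome can turn up under other names. Megabases of Y can pass for X this way, giving nothing in females and forcing a redesign.

That danger arises when the label is the only evidence. Here I also have inheritance of the very same amplicon. A Y sequence can't pass from mother to son, and a pseudoautosomal one would give sons a paternal allele too. This is textbook X linkage, so females should run one normalised cycle ahead.

At six wells per animal, fourteen animals take 84 wells, leaving twelve for a calibrator and blanks. I'll book four plates.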